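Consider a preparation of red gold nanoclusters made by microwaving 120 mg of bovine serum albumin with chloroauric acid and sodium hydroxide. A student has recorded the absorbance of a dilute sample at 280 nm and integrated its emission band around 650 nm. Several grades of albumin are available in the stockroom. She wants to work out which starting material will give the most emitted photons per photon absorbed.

The usual choice is defatted albumin, but this confuses protein purity with fat removal. Quantum yield equals kr/(kr + knr), where kr and knr are the radiative and nonradiative decay rates. Bound fatty acids may lower knr by stiffening the clusters' surroundings, although that explanation is unproven.

Therefore, secure ≥98% purity first, as it matters most, and keep the native fatty acids. Alternatively, give equally pure defatted albumin six palmitic acid equivalents: 6 × 120 mg × 256/66,400 ≈ 2.8 mg. Even added just after synthesis, this raises yield by approximately a quarter. Verify against a solvent-only portion.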